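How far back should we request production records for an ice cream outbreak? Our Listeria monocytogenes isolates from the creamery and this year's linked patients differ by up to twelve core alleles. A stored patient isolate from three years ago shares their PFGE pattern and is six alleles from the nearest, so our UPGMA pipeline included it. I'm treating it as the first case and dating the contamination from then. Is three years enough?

First establish that the old case belongs, since your date depends on it. Lineages reach unconnected producers, and an outsider can sit six alleles from an outbreak spanning twelve. Both cutoffs and UPGMA can wrongly absorb it.

Run neighbor joining, which tolerates unequal rates, on assembly-based or combined summary calls, including unrelated PFGE matches and rooting on an outgroup. See whether the isolate falls within the creamery clade. That placement isn't guaranteed, so verify it with whole-genome SNPs or whole-genome MLST. Backdate the contamination only if those results and exposure evidence agree.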